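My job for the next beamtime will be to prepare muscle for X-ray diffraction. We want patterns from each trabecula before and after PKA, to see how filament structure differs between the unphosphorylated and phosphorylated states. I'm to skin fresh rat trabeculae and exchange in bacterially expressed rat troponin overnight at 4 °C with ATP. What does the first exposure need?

It needs unphosphorylated troponin I, and exchange alone won't give me that. I should expect about half the original phosphate to remain, near 0.9 mol Pi/mol. Swapping a force transducer for a detector changes nothing about the tissue, so my "before" pattern would already be partly phosphorylated.

Ahead of the trip, I'll run a Phos-tag troponin I Western on the recombinant stock and on trabeculae taken before exchange, right after it and after a rehearsal of the beamline routine. Band intensities give mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P).

Unless that comes out low and stays low, I'll add lambda phosphatase immediately before the first exposure. That means three rigor washes, three more with 1 mM MnCl₂ replacing EGTA, an hour at room temperature in that buffer with 3,000 units/mL enzyme, and three ten-minute relaxing washes.

Myosin-binding protein C will lose phosphate too, so each PKA pattern must be compared with the same trabecula's treated pattern. I'll book the extra time and bring companion trabeculae to blot after a baseline exposure.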